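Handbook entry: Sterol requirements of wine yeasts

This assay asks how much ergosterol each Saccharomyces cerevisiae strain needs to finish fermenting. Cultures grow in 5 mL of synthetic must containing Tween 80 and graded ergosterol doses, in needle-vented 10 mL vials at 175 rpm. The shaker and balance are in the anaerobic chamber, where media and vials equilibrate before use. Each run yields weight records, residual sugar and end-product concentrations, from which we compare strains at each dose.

1. Run all vials on the shaker as usual, keeping them inside the chamber throughout. Shaking causes trouble when these vials vent into air, most likely because the must takes up oxygen. On an open bench it widens replicate scatter, and 5 mL left standing repeats best among the setups tested. There, a shaken 5 mL fill usually loses some acetic acid, whereas a shaken 3 mL fill accumulates far more acetic acid and acetaldehyde than wine does, although mean CO2 curves resemble those of bigger shaken vessels. Our chamber supplies no oxygen, so that route is closed.

2. Inoculate six vials per strain and dose at 2 × 10⁶ viable cells/mL, and hold them at 24 °C. Use a common preculture routine, because cells carry sterol reserves with them.

3. Weigh two or three times a day, alongside uninoculated blanks that reveal evaporation. Divide the corrected loss by must volume and smooth with loess (span 0.45) to reduce weighing noise.

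4. Take theoretical CO2 as 0.482 × starting sugar, both in g/L. Record lag as the time to 2 g/L, and subtract it from the times to 35%, 50% and 80% of theoretical CO2. This separates a late start from slow fermentation.

5. Compare end products only where sugar has fallen below 1.5 g/L. Record the other vials as unfinished, since these identify inadequate doses.

6. Compare strains and doses by the usual two-way analysis of variance, whose interaction term tests whether strains respond differently.

7. Check repeatability in your own run, because reports on vial mixing differ among labs. For completed fermentations, 100 × standard deviation / mean of total CO2 loss should be under about 3%.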